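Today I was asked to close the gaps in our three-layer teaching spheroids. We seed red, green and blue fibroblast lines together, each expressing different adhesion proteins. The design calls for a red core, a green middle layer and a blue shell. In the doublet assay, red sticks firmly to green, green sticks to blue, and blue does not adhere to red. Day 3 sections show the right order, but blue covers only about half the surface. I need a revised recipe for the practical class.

The natural fix is to add more shell cells, and its weakness is that they can sometimes steal a surface another cell type needs. That happens in mouse embryo models, where endoderm binds embryonic stem cells more strongly than trophoblast does. With enough endoderm present during sorting, the embryonic cluster can be enclosed and trophoblast excluded.

For that to happen here, blue would have to outcompete green for red. Our blue cells do not adhere to red at all, while green binds it firmly. Blue can only build on green, which is where I want it. I have no reason to keep it scarce, and the half-covered surface most simply means there are too few blue cells.

I will go ahead and increase them. With red and green unchanged, I will seed two and three times the present blue number, section on day 3, and use the smallest amount giving a closed shell. Reports on how cell number affects sorting are mixed and may not carry over to our lines, so I will confirm the layer order in those same sections.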